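Grafting altered cells into a jellyfish embryo is meant to reveal whether a gene orients neighbouring cells. However, a poorly integrated graft can turn its neighbours regardless of the gene, probably by straining the tissue or changing adhesion.

Antibody staining is meant to identify cell types. However, mast cells in marrow cultures bind even irrelevant antibodies, probably via their granules, and are misclassified when judged against a tube with those stains omitted. Both tools act in ways unrelated to their intended specificity.

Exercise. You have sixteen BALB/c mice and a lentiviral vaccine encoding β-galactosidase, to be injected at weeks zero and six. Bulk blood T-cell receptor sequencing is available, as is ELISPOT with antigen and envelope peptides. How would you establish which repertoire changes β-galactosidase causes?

Solution. The antigen also arrives within a tool, whose side effects would be mistaken for specific ones if compared with no treatment. Like the graft or antibody, the preparation can act alone, probably by stimulating other T cells, so change from baseline overstates the antigen's role.

Although data are few, empty vector can reduce diversity as much as vaccine, around tenfold, even when ELISPOT is dominated by the antigen. Give eight mice vaccine and eight empty vector, with identical production, dose, route and timing. Sequence before and twelve days after each injection, at equal depth. Attribute only differences between groups to β-galactosidase, examining clones above 1% and recurrent V/J biases, which may discriminate better than diversity.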